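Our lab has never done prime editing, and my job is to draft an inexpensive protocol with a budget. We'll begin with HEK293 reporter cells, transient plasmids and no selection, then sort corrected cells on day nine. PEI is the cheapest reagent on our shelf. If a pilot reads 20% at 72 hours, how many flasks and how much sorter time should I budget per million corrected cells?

A quick calculation would call for five million cells, and it would leave us short. The edited proportion of unselected HEK293 reporter cultures shrinks considerably after day three, above all with PEI. The correction is permanent, but its carriers get overtaken, likely because delivery injures them.

I'll write the protocol around Lipofectamine LTX, FuGENE 6 or TransIT-LT1, whichever we can buy cheapest. Each improves editing and cuts the loss, though none abolishes it. The pilot needs replicate readings on days three and nine. Cells required will equal one million divided by the day-nine fraction, with an allowance for sorting recovery. Flasks and sorter hours follow from that total.

If we can wait weeks, a workable alternative is to integrate editor and guide with piggyBac, link puromycin resistance to the editor through P2A, and select continuously. I'd use CAG rather than CMV, and check editor expression before paying for new guides if editing stayed low. Transposon removal can fail, so that route needs money for quantitative PCR confirmation.

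For now, I'll cost the gentle transfection using day-nine yield.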